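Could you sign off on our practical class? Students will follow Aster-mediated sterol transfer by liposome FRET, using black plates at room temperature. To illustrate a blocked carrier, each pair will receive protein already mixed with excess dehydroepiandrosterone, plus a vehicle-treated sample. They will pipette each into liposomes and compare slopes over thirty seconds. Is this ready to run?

Your students would be measuring just after a fat-soluble ligand first encounters fat. Such a mixture is still sorting itself out, and a protein that was fully occupied in the tube need not stay so in the well.

With Aster domains, that premix gives a pause, longer with more steroid, and then brisk transfer, probably because steroid leaves for the membranes. Prompt students could record a complete block, while slower ones could catch the acceleration. Neither slope would reliably represent sustained inhibition.

Hand out the steroid separately. Have students incubate it with the liposomes for two minutes, then add protein to about 125 nM, so that transfer begins almost immediately. They should read every ten seconds for at least ten minutes and check the shape before comparing slopes with vehicle and protein-free wells. Relabel the sample "partly inhibited", because neither order gives a lasting, complete block.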